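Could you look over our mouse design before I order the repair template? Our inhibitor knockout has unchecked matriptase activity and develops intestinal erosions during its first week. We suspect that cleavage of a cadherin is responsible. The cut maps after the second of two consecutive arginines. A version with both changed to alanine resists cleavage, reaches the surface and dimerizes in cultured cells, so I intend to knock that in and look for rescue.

I would order a different template, with glutamine replacing the second arginine and the first left alone. One change may stop most cutting, while your double mutant could behave like a cadherin null and hide any rescue. Your culture results cannot exclude that. This advice rests on one protein, with residue number and identity unseparated, so verify it as follows.

1. Compare otherwise normal homozygotes with wild-type, cadherin-deficient and matriptase-deficient mice for survival, histology and gut permeability, using intestinal deletions where necessary. Reject an allele that mimics cadherin loss. One that mimics matriptase loss suggests normal cleavage is needed.

2. On one intestinal blot, determine r, cleaved divided by intact cadherin. Suppression equals (r_disease − r_knockin)/(r_disease − r_healthy), using knock-ins that lack the inhibitor. Revisit the first arginine only if substantial cleavage remains.

3. Assess rescue when disease pups already have erosions but the knock-in alone still looks healthy.

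4. If erosions persist, check cadherin abundance and delete matriptase too. Recovery without any further fall in cleavage implicates another action of the protease.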